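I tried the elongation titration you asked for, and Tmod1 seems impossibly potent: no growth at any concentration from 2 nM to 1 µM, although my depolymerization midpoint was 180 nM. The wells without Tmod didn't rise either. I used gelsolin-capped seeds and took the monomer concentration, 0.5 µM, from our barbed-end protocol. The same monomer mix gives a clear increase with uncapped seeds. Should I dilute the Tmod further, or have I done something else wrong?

Don't dilute the Tmod further yet, because the monomer concentration is almost certainly the problem. Gelsolin leaves only pointed ends free, and their critical concentration is about 0.6 µM, so 0.5 µM actin cannot elongate them. Barbed ends need only about 0.1 µM, which explains why uncapped seeds grow. Since your wells without Tmod were flat too, this run says nothing about its potency.

Repeat with 2 µM monomer, about 10% pyrene-labeled. First run just seeds plus monomer against monomer alone, and check that the seeded slope is clearly higher. Pointed ends grow slowly, so start with roughly 10 to 20 nM gelsolin-capped ends and read for 20 to 30 minutes. Keep the monomer in G-buffer, converting it to Mg-actin just before use and adding salt only at the start, to limit spontaneous nucleation.

If that control is still flat, you probably have too few ends. Make fresh, shorter seeds at about one gelsolin per 20 to 50 actins, and try 3 µM monomer. If the seed-free well rises nearly as fast, use freshly gel-filtered actin or drop to 1.5 µM. Make the seeds with about 0.2 mM calcium present, since gelsolin needs it to bind.

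Once the control works, repeat your 2 nM to 1 µM range in roughly threefold steps, giving Tmod a few minutes with the seeds first. Subtract the seed-free slope and normalize to the wells without Tmod. Without tropomyosin, I'd expect a midpoint around 0.1 to 0.3 µM, in line with your 180 nM.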